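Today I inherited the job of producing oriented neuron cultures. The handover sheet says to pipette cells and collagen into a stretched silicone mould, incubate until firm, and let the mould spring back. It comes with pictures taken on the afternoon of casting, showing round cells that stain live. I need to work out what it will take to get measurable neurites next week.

I should release the mould when fibrils first form, about five minutes into a room-temperature hold, and only afterwards give it 30 minutes at 37 °C. Compressing an already firm gel can leave most neurons dead by day 3. Roundness does not protect them, and those afternoon pictures would miss the delayed loss. Could I just stretch less? Late release at smaller strains is untested, so timing is the thing to change. Since the evidence covers only one neuron type, I will compare day 3 survival with an unstretched gel.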